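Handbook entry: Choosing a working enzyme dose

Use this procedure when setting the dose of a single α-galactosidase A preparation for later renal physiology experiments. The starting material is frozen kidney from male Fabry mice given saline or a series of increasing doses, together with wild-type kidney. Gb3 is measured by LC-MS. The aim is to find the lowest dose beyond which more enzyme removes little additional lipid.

1. Record Gb3 with zero, one and two extra ceramide hydroxyls, including saturated and unsaturated chains of about C16 to C26. The hydroxylated classes scarcely respond to enzyme, so a curve of totals levels off around half of saline and makes different doses look alike.
2. Define the species and their classes from pooled control and dosed extracts, so that every dose is judged on identical analytes.
3. Calculate each animal's class sums relative to internal standard and protein, to correct for recovery and tissue input.
4. Choose the dose from the non-hydroxylated curve. This is the decisive step, because it removes the fixed floor. Compare neighboring doses by geometric mean ratios with confidence intervals, and use wild-type kidney as the baseline, since healthy kidney also contains Gb3.
5. Plot both hydroxylated classes and the total as percentages of saline. These show what is still stored, although that residue alone does not prove poor delivery.
6. Check that the hydroxylated curves are flat. The supporting evidence covers only short courses and a narrow dose range in males.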